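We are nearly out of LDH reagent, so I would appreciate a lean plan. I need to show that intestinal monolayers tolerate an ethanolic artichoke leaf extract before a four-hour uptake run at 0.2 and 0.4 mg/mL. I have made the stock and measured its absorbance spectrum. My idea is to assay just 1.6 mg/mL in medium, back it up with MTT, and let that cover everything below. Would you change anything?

Skip 1.6 mg/mL and spend the reagent on 0.025, 0.05, 0.1, 0.2 and 0.4 for four hours, keeping ethanol identical. Limited evidence shows that a precipitating top dose can pass while weaker ones cause leakage that early MTT misses. Include solvent and lysed controls, compute 100 × (treated − solvent) / (lysed − solvent), and use only concentrations beneath the first result above 10%. Checking solubility costs no reagent: compare each cell-free mixture's absorbance at 370 nm before and after a quick, slow spin. Rising percentage losses with dose mean material is precipitating.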